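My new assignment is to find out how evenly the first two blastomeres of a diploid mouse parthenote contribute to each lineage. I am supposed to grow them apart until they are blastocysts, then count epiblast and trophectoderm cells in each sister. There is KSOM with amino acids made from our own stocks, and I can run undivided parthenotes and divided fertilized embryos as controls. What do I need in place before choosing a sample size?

Above all, I need a medium that works for the separated parthenote cells themselves. They form blastocysts erratically in home-made KSOM(aa), too poorly for sister comparisons, while both of my proposed controls develop well in it. Healthy controls would therefore reassure me falsely. So would two living cells after each split, because that is nearly always the outcome.

No one knows whether the recipe or a marginal preparation is at fault. The effect is known in B6C3F1 eggs after strontium and latrunculin B activation, at atmospheric oxygen. If our setup differs, I still have to test it.

First, I'll order a commercial single-step human IVF medium. SAGE 1-Step, G-TL, Global, CSC and GM501 all give substantial blastocyst formation, with no established winner.

Next, I'll activate one batch and separate the cells within 5 hours of first cleavage, a timing taken from fertilized embryos. Some pairs go into the bought medium and the rest into ours, with sisters always sharing a medium and undivided parthenotes in both. I'll put each zona-free cell in its own 75 µL in a round-bottomed 96-well plate, and leave it for 72 hours at 37°C in 6% CO₂ in air, with no oil and no medium change.

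Then I'll record whether each pair gives two blastocysts, one or none. Failure of only the separated cells in both media sends me first to my splitting and single-cell culture. Failure of the undivided controls as well sends me to the eggs, activation and incubator.

I won't score media by how alike the sisters are. Fertilized twins differ about twofold in epiblast, with nearly equal trophectoderm, even in commercial media. Parthenogenetic twins look similar, though on much less evidence.

Finally, I'll adopt the bought medium unless ours equals it, and set oocyte numbers from my own complete-pair yield, with allowances for activation, splitting and imaging.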